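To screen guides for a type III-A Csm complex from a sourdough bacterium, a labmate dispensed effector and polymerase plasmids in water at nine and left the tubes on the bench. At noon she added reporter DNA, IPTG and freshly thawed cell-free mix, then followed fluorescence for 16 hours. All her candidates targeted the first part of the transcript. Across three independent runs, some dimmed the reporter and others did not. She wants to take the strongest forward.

During those three hours the plasmids were in water, where nothing could be expressed. Csm repression can vanish when the effector gets a head start in active extract, even though Cascade gains from one. In her tubes, expression of effector and reporter began together at noon, so the schedule is sound and the screen needs no repeat. She can rank the guides by endpoint (targeting − blank)/(nontargeting − blank), taking mix alone as the blank, and proceed with the one whose ratio is consistently lowest.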